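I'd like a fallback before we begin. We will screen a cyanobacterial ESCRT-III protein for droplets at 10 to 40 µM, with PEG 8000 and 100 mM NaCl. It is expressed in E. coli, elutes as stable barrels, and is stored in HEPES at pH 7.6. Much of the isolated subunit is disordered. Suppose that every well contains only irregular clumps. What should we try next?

Notice that all those wells would share one starting material, a finished assembly. Building such a structure can lock down the parts of a chain that would otherwise move freely, and these are probably the parts that condensation needs. A crowder then sticks whole assemblies together. Your screen would have tested barrels many times and free subunits never, so widening it could still leave you with a false negative.

Change the oligomeric state next. Run a urea series, using light scattering to see the barrels disappear and circular dichroism to confirm that the core survives. Some helicity will go with disassembly, which is expected. Take the lowest concentration that does the job, since urea also weakens condensation. A good first guess is 3 M.

Treat the protein before it sees PEG or salt, and put urea in the crowder solution too. For 3 M final, mix protein in 4 M urea one to one with buffered 2 M urea, 200 mM NaCl and 20% PEG. Look under the microscope at fifteen minutes, because clumps and droplets both make a sample cloudy. Then try an assembly-defective mutant without urea, which should also give droplets if releasing the subunits is what matters.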